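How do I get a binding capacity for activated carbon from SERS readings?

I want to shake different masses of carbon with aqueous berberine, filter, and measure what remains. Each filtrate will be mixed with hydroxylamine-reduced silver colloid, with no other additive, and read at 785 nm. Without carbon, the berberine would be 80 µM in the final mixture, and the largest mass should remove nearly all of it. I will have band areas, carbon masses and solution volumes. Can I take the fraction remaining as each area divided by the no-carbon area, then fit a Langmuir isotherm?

That ratio will not give the fraction remaining. On this colloid, berberine's signal is low and flat from 10 to 100 µM and peaks near 1 µM. Your control is on the plateau. Substantial removal could look like none, and further removal could raise the signal and produce apparently negative binding. Get sound concentrations before fitting.

1. Measure standards at 0.1, 0.5, 1, 5, 10 and 100 µM in the final mixture, integrating one resolved band such as 1242–1308 cm⁻¹. You may see nothing at 0.1 µM. Add standards on the low side of the maximum to build the calibration.

2. Repeat the scan in filtrate from carbon shaken with water alone. The peak is known in water, and its behaviour in real sample matrices is not established. Use this curve if the two differ.

3. Keep to one batch of colloid and an identical interval between mixing and reading. The signal fades over a day, unevenly across concentrations.

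4. Make closely spaced dilutions of every filtrate, including the control, and add each to fresh colloid in the same proportion. This step matters most, because one area can match two concentrations. A lone large dilution can land beyond the peak and pass for a normal decrease.

5. If the area falls steadily from the first step, calibrate in that range. If it rises or stays flat, continue until you have mapped the curve and reached the calibrated side. Multiply by all dilution factors, including mixing with colloid, to obtain the filtrate concentration Ce.

6. Calculate the bound amount as q = (C0 − Ce)V/m, where C0 is the starting concentration, V the solution volume and m the carbon mass. Fit q = qmax × K × Ce/(1 + K × Ce), where K is the affinity constant and qmax the capacity.

Fit only those filtrates whose dilution series establishes Ce, and rerun the others.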